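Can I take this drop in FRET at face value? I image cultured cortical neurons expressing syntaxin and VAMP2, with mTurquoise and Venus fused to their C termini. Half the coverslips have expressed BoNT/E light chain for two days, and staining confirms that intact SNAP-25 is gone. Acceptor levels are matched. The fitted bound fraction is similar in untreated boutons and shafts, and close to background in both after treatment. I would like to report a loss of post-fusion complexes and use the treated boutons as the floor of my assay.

Best answer: A hasty correction for residual bouton binding would take a dozen or more points off your values and push the treated ones below zero. Your plain reading is right.

That residual matters when the tags are at the N termini. Such probes report both post-fusion cis complexes and a bouton-specific pool, attributed to trans complexes. Cleaving the unlabelled SNARE clears the cis pool, but leaves the other two proteins about 12–16% bound in boutons, probably as binary complexes. Silenced boutons then make a false zero.

Your tags are at the C termini, which come together only after fusion has put both proteins in one membrane. They report cis complexes alone, which fits the similar values in your untreated boutons and shafts. Two days without exocytosis is long enough for that pool to clear.

Go ahead as planned. Subtract the mean treated value from the mean untreated value, with uncertainty calculated across independent cultures, and report the difference as the loss of cis complexes. Treated boutons are a reasonable floor for this probe pair.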